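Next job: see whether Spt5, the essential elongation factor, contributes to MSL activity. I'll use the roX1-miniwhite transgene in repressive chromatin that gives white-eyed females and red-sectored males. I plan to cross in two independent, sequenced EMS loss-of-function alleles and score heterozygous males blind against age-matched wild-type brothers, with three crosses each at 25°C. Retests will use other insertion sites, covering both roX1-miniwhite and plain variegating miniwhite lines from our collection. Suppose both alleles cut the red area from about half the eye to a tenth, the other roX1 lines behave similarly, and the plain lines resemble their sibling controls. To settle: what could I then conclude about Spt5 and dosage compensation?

Spt5 is a general elongation factor, so halving its dose might reduce miniwhite expression regardless of MSL. That would also make the plain variegating lines paler, as would stronger heterochromatic silencing. They match their siblings, so neither explains a roughly fivefold loss of red area. Two independent alleles make a stray EMS mutation unlikely, and agreement across insertion sites excludes a local quirk.

The male sectors reflect MSL complex recruited by roX1 overcoming local repression. I could therefore conclude that this activity is particularly sensitive to Spt5 dose, with one working copy insufficient for full reporter activation. That is good genetic evidence that Spt5 contributes to MSL-mediated dosage compensation.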